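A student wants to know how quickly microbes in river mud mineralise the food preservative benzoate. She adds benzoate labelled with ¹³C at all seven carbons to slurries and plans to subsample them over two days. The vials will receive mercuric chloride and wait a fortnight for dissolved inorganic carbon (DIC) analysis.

1. Why might her vials overstate mineralisation?

Even heavily poisoned cells sometimes stay active, converting leftover benzoate into ¹³CO₂ during the wait.

2. What else should she collect?

She should immediately freeze an unpoisoned aliquot at every sampling, including zero, and measure its remaining labelled benzoate.

3. Which vials should she reject?

She should reject and report those where DIC × (sample − natural ¹³C atom fraction) exceeds seven times the labelled benzoate lost, beyond combined measurement error. Smaller failures can still pass, because some consumed carbon becomes biomass.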